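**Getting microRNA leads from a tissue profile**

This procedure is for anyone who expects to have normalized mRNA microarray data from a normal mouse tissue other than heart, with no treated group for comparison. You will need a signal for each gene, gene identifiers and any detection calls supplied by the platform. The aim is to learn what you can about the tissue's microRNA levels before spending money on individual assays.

1. Retain genes called present, or those above the median signal if there are no calls. Unexpressed genes contribute mostly noise.
2. Assign targets from TargetScan conserved seed predictions. These retrieve more known microRNAs than miRanda or RNAhybrid in mouse liver, brain and skeletal muscle, although a third or more are still missed overall.
3. Pool microRNAs with the same target-recognition seed, because their targets cannot distinguish them. Require more than 50 expressed targets per family so that a few genes cannot dominate.
4. Test log expression for lowering against all expressed predicted targets, with one-sided Wilcoxon rank sum and Welch t-tests. Lowered targets go with greater average microRNA abundance in mouse and human tissues other than heart.
5. Rank families by targets below the background median divided by targets above it. Counting genes limits the influence of extreme signals.
6. Accept families that pass two or more methods, taking p < 0.1 for each test and an equivalent number of the best ratios. This avoids relying on one statistic.
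7. Never turn the ranking upside down to find missing microRNAs. This matters most, because on mouse tissue arrays those with raised targets are not detectably scarcer than those with unshifted targets.
8. Assay important candidates directly, since agreement with known expression is modest and some scarce microRNAs pass.

A new student asks, "So what pushes those targets up, and would knowing change what I do?"

The cause is unresolved. In mice, the raised sets have long, GC-poor 3′ untranslated regions, so properties of the genes might be responsible. They also often belong to microRNAs specific to other tissues, so there could be real scarcity that measurements miss. Under either explanation, a raised set alone cannot show that your particular microRNA is scarce. Choose leads from the lowered sets and order RT-PCR assays for those that matter.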